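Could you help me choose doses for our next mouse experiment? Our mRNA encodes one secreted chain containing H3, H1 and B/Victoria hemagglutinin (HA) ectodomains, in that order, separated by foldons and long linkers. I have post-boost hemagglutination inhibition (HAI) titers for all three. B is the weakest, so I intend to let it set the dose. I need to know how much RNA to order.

Your B HA sits behind two other antigens. That placement can lower B titers even with foldons and generous spacing, so a dose chosen from these data might mostly compensate for an avoidable design penalty. More RNA would make the same chain, with no assurance of restoring the response.

1. Before ordering in bulk, make a small batch encoding signal peptide, B, H3, H1. Retain the foldons and linkers, and reserve the C-terminus for future additions.
2. Verify that the whole chain is secreted.
3. Immunize with the old and new versions at equal doses, including separately encoded HAs as a benchmark. Support for this order comes from just one B strain in mice, so yours needs checking.
4. For every strain, calculate the titer ratio as 2^d, where d is the new version's mean log2 HAI titer minus the comparator's. Include a confidence interval.
5. Run the dose series on the better construct, and size your order from whichever response is then limiting.

If B still falls short of its benchmark, supply it as a second mRNA.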